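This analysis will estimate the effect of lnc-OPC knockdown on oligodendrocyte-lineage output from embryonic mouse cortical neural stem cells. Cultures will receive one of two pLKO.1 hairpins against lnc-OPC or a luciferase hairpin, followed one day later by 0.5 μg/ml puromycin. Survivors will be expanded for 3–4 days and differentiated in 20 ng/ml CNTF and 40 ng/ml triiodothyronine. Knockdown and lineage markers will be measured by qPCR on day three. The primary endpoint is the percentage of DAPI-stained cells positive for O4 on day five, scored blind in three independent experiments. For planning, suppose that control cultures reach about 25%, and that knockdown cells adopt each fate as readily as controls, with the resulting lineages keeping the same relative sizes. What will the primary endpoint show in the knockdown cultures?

If this experiment gave you a wrong answer despite good knockdown and a healthy luciferase control, the likeliest place to look would be the expansion period. A hairpin against lnc-OPC could slow stem cell proliferation, leaving fewer precursors and eventually fewer O4-positive cells. Neither the knockdown qPCR nor the control hairpin would reveal that, and a smaller count could look like blocked differentiation.

Your endpoint, though, divides O4-positive cells by all DAPI-stained cells. If a control field has 100 positive cells among 400, a culture that expanded half as much has 50 among 200, and both score 25%. To move the percentage, slower growth would have to change the mix of cells, either by affecting one lineage more than another or by making cultures sparse enough to alter fate choice. You have supposed that both fate choice and relative lineage sizes are unchanged, which excludes those routes. In the real experiment, plating equal numbers of viable cells for differentiation would keep density effects small.

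The other unseen step is selection, since 0.5 μg/ml puromycin could leave some untransduced cells, which might become more common during expansion. That could dilute a real phenotype, although a large contribution would also show up as poor knockdown on day three. Here it cannot shift the result, because transduced and untransduced cells produce the same proportions of each lineage.

You should expect about 25% O4-positive cells with both lnc-OPC hairpins, matching the luciferase control within experimental scatter. The knockdown wells could contain fewer cells overall, so record total nuclei alongside the percentage, but that would not lower your primary endpoint. The correct reading would be that knockdown does not change the oligodendrocyte-lineage share of the culture under these conditions.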